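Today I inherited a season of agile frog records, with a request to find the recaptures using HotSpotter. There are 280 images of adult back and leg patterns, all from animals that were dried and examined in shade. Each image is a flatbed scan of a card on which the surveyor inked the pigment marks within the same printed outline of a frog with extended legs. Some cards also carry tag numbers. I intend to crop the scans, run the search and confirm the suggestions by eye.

Does drying the frogs matter here? It would if these were photographs of their skin. Bumps and muscles throw shadows that a matcher can treat as pattern, and bent legs hide markings. That is when I would want the animals under shallow water, with someone gently holding their legs back by the ankles.

These images are ink on flat cards, however. They contain no skin gloss or relief, and the outline fixes the pose. My ordinary plan stands.

I will orient the scans alike, select the body and legs, and exclude written labels. I will also mask the printed outline, since every card shares it. Then I can query each image and compare the leading candidates by eye.

How faithfully the surveyor drew is unknown, so repeated tag numbers will serve as my check. Leaving one true partner per query in the database, I will calculate the fraction ranked worse than 1, 10 and 20, and use that to choose how far down each list to look.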